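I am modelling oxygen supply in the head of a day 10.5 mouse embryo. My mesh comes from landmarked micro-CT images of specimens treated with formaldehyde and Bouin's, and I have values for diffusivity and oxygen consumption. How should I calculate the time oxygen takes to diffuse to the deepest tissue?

Enlarge the mesh first by dividing every coordinate by 0.735. Expect Bouin's to have removed about a quarter of each length, exceeding the conventional 10–20%. Diffusion time scales as distance squared over diffusivity, so uncorrected times would be nearly halved.

Reports of shrinkage conflict, and it may differ between axes, so confirm the factor by landmarking the same embryos fresh and processed. A mesh from formaldehyde–glutaraldehyde specimens would be only some 2–8% undersized, but its geometry could still be warped by scanning in air.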